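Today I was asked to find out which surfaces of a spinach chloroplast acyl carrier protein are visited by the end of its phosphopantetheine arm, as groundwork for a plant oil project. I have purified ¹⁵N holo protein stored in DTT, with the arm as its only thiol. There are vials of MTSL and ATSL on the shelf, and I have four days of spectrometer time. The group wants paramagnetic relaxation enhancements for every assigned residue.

My biggest decision is the diamagnetic reference. Making a parallel ATSL batch is tempting, but on such a mobile arm even that small chemical change can restrict motion and produce two long-lived states. The peaks I most need could double while the mass looks perfect. Picking one component would inflate intensity ratios about twofold and exaggerate distances. This is known from just one protein, but reduced MTSL differs from the radical by only a hydrogen, so I will use one sample before and after reduction.

1. I will record the holo ¹H-¹⁵N HSQC.
2. I will remove the DTT, label with tenfold excess MTSL for 16 hours at 20 °C, clear free label by size exclusion, and verify the mass.
3. I will finish every paramagnetic measurement, including amide proton R₂, starting with delays of 0, 8, 16 and 24 ms and adjusting them to the decay.
4. I will add fivefold excess ascorbic acid from a 200 mM stock to that tube and allow two hours at 25 °C. DTT and TCEP must stay out because they would cut off the label.
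5. I will recheck the pH, make sure the bleached peaks are back and no longer growing, and repeat the measurements.
6. I will overlay the reduced and holo spectra, count peaks, and calculate Δδ = √(0.5ΔδH² + 0.1ΔδN²). I hope for single peaks within about 0.1 ppm. Doubling disqualifies a reference even without ZZ-exchange cross-peaks, since very slow exchange gives none.
7. I will calculate Γ₂ = R₂(paramagnetic) − R₂(reduced). Bleaching means only transient approach within roughly 10 Å, and even a free arm can broaden amides within about 12 Å of its serine.

If I suspect docking, backbone shifts will not settle it. I would label the arm's two amides by co-expression with a phosphopantetheinyl transferase and compare their ¹⁵N relaxation with holo. ATSL remains my fallback if the protein cannot tolerate ascorbate, provided it passes the same checks.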